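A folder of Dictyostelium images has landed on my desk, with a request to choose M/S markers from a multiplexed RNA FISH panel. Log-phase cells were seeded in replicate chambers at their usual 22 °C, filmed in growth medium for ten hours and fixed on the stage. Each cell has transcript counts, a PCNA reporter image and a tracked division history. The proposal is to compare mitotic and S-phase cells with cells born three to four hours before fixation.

The clock here starts at each cell's own birth, in a culture that was never chilled or arrested. That settles my main concern.

If these were hours since cold-shock release, I would avoid anchoring on the first division. Its expression is a poor match for ordinary M/S cells, and growth transcripts are peaking by the time it finishes, so the contrast can flip. I would then use roughly 5–7 hours, before the second division, against 3 hours.

These movies contain no recovery period, and the first division filmed is as ordinary as any later one. Phase and RNA were recorded in the same cell at fixation. Cells three to four hours old should be well past S phase and, in a cycle of about eight hours, mostly well short of mitosis.

I will run the proposed comparison, treating chambers as replicates, correcting for multiple testing and keeping genes consistently higher in M/S. I will also note in my report that late-G2 cells may express these markers as they prepare to divide.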